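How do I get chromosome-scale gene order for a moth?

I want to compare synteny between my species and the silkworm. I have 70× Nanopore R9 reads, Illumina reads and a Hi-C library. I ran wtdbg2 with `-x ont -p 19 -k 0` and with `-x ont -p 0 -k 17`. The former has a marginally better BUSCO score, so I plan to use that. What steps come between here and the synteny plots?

Start by finding out what your other assembly contains. Homopolymer-compressed seeds (`-p 19`) and ordinary seeds (`-k 17`) can reconstruct different genes and leave different gaps, probably because they find different overlaps. Choosing by score may cost you both synteny markers and joins, and Hi-C cannot supply missing sequence.

1. Make sure both runs used a sensible read cutoff. At your depth, `-L 15000` is reasonable if the read N50 is above roughly 20 kb. Lower it if it leaves too little coverage.

2. Run BUSCO with identical settings and compare the gene identifiers. This is the step that matters most. Calculate (genes complete only in the weaker run) / (genes searched) for a rough ceiling on the completeness you could add. It can be well above the difference between the scores.

3. Align the assemblies and look for contigs spanning each other's breaks. If the weaker offers no genes and no joins, take the stronger to step 6.

4. Otherwise, give quickmerge the more complete assembly as query. Begin with `-ml 10000` and `-l` close to the other assembly's N50. Some genes may not carry over.

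5. Evaluate the merge and both inputs at the same polishing stage, because consensus errors lower BUSCO scores. Accept it if completeness and contiguity rise while size stays plausible and duplication barely changes. N50 alone is insufficient, as false joins raise it too.

6. Polish, for example with three Racon rounds and then three Pilon rounds using your Illumina reads. Purge haplotigs with cutoffs from your own coverage histogram.

7. Compare Illumina k-mers with the assembly to find missing or duplicated content. Scaffold, and correct misjoins on the Hi-C map, since they would look like rearrangements. Then annotate and plot.

The evidence for merging is limited to one aphid genome and does not cover high-accuracy reads. Include a Flye assembly in step 5, as it could win without any merging.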